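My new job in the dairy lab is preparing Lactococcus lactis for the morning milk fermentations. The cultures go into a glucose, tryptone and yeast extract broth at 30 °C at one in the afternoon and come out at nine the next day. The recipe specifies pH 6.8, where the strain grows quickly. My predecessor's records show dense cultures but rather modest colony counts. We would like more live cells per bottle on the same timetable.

That pH was picked for fast growth, yet growth will be over long before I arrive. Lactococci turn glucose into lactic acid and then sit in it for hours. What I need is the starting pH that leaves the most survivors at 20 hours, and it could lie well above the growth optimum, since extra base absorbs some acid.

I will autoclave the broth, cool it, adjust portions to pH 6.8, 7.5, 8.0, 8.5 and 9.0 with NaOH, and filter them. Adjusting last avoids cooking the glucose in alkali. Each bottle gets the same inoculum. At nine I will read the final pH and plate dilutions, taking CFU/ml as colonies × dilution factor ÷ ml plated. Turbidity cannot decide this, because dead cells are cloudy too. After three separate runs, I will adopt whichever start gives the highest count.

Haemophilus influenzae can benefit from a start as high as 9.0, but I cannot borrow that number for a lactococcus. Mine might stall there or gain nothing, and the plates will tell me.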